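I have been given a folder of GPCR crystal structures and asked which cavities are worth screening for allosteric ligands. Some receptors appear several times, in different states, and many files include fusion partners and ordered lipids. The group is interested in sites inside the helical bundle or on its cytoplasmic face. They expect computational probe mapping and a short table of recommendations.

What will earn a pocket a row in my table? My reflex is to demand 16 FTMap clusters, but that figure belongs to soluble proteins. Receptor pockets compete for a finite pool of clusters, and good allosteric sites, even buried ones, may peak at only 7 to 13. I cannot simply move the bar to seven either, because no lower bar has been validated.

So I need an ordering per structure. I will strip the fusions, repair side chains, and map each seven-helix domain with both FTMap and FTSite. A top-three position from either, in any state of the receptor, earns a row. I will also combine counts from neighboring spots in one cavity, using about 5 Å between centers, and rerank before rejecting anything. That part has little evidence behind it, so I will mark those entries.

Overlays will tell me which rows are orthosteric or lipid sites. Receptors with known modulators will be my controls, and if their sites are missed, I will admit lower ranks for that family. The table will list candidates only.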